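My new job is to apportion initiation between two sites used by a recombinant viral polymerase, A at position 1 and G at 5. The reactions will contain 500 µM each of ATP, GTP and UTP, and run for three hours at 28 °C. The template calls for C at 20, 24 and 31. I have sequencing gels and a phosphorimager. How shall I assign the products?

The easy route is to give each start a length, 19 and 15. But that assumes each place on the gel has a single occupant, and any unnoticed companion gets added to the expected one. I remember the RUFY1 antibody whose apparent short-isoform band survives depletion of RUFY1, because another protein runs there.

Could anything else be 19 long? Yes: my first two stops are four apart, just like my starts. With a little contaminating CTP or one wrong insertion, RNA from 5 reaches the stop at 24. I'd be moving downstream molecules into the upstream column, by an amount I can't predict. Bands above 19 would betray leakage, but their absence wouldn't clear me.

So the 19-mer is a ceiling on upstream RNA until I've examined its 5′ end. I'll label separately with γ-32P GTP and γ-32P ATP, keep phosphatase out, and include inactive polymerase. The 19-to-15 ratio in the GTP lane tells me how many downstream chains overrun for each that stops. In an identical body-labeled reaction, I'll use that ratio, allowing for each product's number of labeled phosphates, to subtract read-through from the long band and return it to the downstream total before calculating shares.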